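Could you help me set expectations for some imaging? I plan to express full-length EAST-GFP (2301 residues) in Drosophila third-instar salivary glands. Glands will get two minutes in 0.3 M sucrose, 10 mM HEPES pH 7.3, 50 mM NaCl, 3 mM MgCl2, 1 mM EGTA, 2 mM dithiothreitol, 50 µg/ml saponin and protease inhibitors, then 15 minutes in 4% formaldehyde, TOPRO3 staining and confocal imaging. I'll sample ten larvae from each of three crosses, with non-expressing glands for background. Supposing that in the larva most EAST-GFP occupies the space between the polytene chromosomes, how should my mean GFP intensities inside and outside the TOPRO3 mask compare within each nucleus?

Your images will show where EAST-GFP sits when the formaldehyde reaches it, so the two minutes beforehand matter. Saponin opens the plasma membrane, and small ions then exchange quickly through the nuclear pores. Your buffer has only about 65 mM ionic strength, roughly half the cellular value or less. Sucrose supports osmolarity but does not screen charge.

Lower salt strengthens electrostatic binding to chromatin, and a 2301-residue protein can make many weak contacts whose effects multiply. Polytene chromosomes offer an enormous concentration of sites just micrometres away, so a mobile protein could reach them in seconds. If its chromosomal concentration were half that of the surrounding space in vivo, just over a twofold change in partitioning would reverse your result. This salt drop could readily exceed that. Stable anchoring to a scaffold would protect the pattern, but an interchromosomal location doesn't imply anchoring.

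Extraction could also deplete the unbound pool. I expect that to be secondary, since saponin largely spares the nuclear envelope and the fusion is roughly 280 kDa. Any loss would nevertheless favour the chromosomal signal too.

I would therefore expect mean GFP to be higher inside the TOPRO3 mask than outside, possibly with visible banding, even though the protein lies mostly between chromosomes in the larva. The size of that reversal needs measuring, and all three crosses would share the artefact. To recover the native pattern, image intact live glands with a red histone marker, or fix before permeabilizing, excluding the nucleolus from your outside region. Those should give an inside-to-outside ratio below one. Watching live glands as you add saponin in 50 versus 150 mM NaCl would test the redistribution directly.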